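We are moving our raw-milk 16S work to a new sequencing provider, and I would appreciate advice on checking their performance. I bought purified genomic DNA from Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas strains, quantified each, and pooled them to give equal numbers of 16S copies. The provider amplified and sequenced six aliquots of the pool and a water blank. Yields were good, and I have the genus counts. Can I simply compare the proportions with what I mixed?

Counts like these come from amplifying whatever DNA is free in the tube. When the starting material is a milk pellet, that depends on lysis: beating alone can leave Staphylococcus, Streptococcus and Shannon diversity too low despite healthy yields. There you would first digest with lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, and pick the beating intensity that best reproduces a whole-cell mock including Gram-negatives and Corynebacterium. Experience differs across labs, so you would verify the benefit on split samples.

Your pool, however, was made from DNA quantified after purification. There are no walls to break, so go ahead with the direct comparison.

Inspect the blank for contamination. Divide each genus count by its aliquot's total, then report the mean and standard deviation across aliquots against the expected 25%. Calculate exp(−Σ p ln p) from those proportions, p; a perfectly even result gives four. Consistent departures point to pooling, amplification, sequencing or classification. Close agreement supports using this provider for the steps from PCR onwards.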